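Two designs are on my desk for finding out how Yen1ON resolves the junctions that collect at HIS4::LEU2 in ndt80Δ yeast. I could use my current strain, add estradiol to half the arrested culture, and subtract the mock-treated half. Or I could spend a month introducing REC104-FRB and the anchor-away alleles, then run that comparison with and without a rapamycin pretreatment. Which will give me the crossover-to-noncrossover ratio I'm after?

The second will. Subtraction removes products that would have appeared without Yen1ON, but the enzyme would still be working in cells that keep breaking their chromosomes. That ongoing breakage biases the induced products themselves toward crossovers, so even a perfect mock control leaves the skew in place. Without new breaks, I should see something close to half and half.

A quick uninduced run comes before the crosses. Only unchanging products with negligible breaks would spare me the month, and at this locus noncrossovers ordinarily keep building.

On the day, rapamycin (1 µg/mL) or DMSO goes in seven hours into sporulation, once junctions have formed and most cells show full synapsis. Sixty minutes later, each culture is split for β-estradiol (4 µM) or mock treatment. The rapamycin mock must flatten out. Its induced partner then supplies my answer, which is crossovers added divided by noncrossovers added over the next four hours. The mock-corrected DMSO ratio will show how much bias continued breakage contributes. I'm budgeting the month for the anchor-away strain.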